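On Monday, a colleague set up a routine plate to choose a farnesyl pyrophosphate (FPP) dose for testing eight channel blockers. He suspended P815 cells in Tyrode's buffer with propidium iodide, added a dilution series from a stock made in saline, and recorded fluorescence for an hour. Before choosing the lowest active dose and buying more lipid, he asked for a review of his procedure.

Most people would also start with Tyrode's buffer, because the killing requires calcium. However, FPP can precipitate on entering those wells, however the stock was made. He should repeat the series on washed cells in calcium-free saline, allow 10 minutes with FPP, and then trigger death with 2 mM CaCl₂. He can expect a response from about 10 µg/mL, whereas Tyrode's typically demands 30–60 µg/mL. Because other ingredients differ too, a calcium-first row in saline would show whether the delay deserves the credit.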